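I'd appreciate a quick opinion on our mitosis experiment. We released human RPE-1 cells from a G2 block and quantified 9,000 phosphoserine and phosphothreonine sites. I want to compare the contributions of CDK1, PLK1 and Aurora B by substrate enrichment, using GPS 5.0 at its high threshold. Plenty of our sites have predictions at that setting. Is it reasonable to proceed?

Yes, keep the high threshold, which is a 2% false-positive rate for these kinases. Strict filtering backfires when models share their top-scoring sites, so that tightening strips away their differences. That is a concern for GPS 5.0's tyrosine models, whose overlap grows with stringency. Your three are serine/threonine kinases, a class in which stricter GPS cutoffs generally give more distinct sets, and your coverage is ample. Run the enrichment as planned, with your quantified sites as background, and apply the usual correction for multiple testing.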